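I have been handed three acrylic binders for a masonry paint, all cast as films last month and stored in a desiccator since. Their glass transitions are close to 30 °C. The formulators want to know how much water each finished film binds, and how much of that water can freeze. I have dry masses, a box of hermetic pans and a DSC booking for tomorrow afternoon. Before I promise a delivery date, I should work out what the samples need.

Ordinarily I would seal dry film with a drop of water and cycle the temperature, but that probably leaves too little time for penetration. I could miss up to half the bound water and the entire freezing bound peak. So I will move my booking, weigh pieces of equal thickness today, and submerge them in plenty of deionized water for seven days.

I will weigh spares daily and quote a fixed soak time if they never level off. Anything quicker is unproven, so I would have to check it against the full week.

Each soaked piece goes into a hermetic pan, with total water given by wet minus dry mass. I will heat, cool and heat between −60 and 60 °C at 5 °C/min, then integrate the following cooling scan, since melting merges the peaks.

Dividing heat by crystallization enthalpy gives me free water near −20 °C and freezing bound water around −40 to −50 °C. Total minus free is bound, and whatever bound water never froze is nonfreezing. I will report per gram of dry polymer and name my enthalpy, because 334 J/g inflates bound water.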